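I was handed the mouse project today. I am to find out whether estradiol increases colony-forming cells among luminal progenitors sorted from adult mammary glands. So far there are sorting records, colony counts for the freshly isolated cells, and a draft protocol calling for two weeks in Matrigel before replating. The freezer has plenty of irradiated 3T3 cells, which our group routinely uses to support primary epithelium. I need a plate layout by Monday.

Most people would start by putting feeders in every gel. With human progenitors, though, feeders alone can lift frequency about as much as estradiol does, roughly twofold, and the hormone then adds little. I could mistake that for indifference to estrogen.

So my main comparison gets progenitors alone, densely seeded. Human cells can persist at 50,000 per well in 96-well plates, but findings are mixed between labs, and mine are fresh mouse cells. I will pilot survival first, alongside equally dense wells containing 200,000 feeders.

After a week's establishment, I will give a week of vehicle or 10 nM estradiol, each with and without 500 nM fulvestrant, omitting phenol red and pituitary extract. Then everything goes onto identical feeder plates, and I score colonies per epithelial cell plated. I want vehicle near input and any gain blocked by fulvestrant.

For signaling, I will read Pgr, Greb1, H19 and Esr1 together at 24 hours, perhaps also on day seven. Human cultures usually induce PGR, though inconsistently, so flat Pgr and Tff1 alone will not condemn mine.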